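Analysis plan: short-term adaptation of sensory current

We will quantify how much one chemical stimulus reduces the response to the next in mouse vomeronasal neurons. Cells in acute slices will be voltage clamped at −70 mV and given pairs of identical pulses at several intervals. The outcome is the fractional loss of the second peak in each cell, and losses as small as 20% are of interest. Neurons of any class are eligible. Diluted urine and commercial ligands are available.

Each value arises from dividing one peak by another, as 1 − I(second)/I(first), so both must far exceed recording noise. Urine at 1:100 supplies about 3 pA, making the target loss smaller than a picoampere. We will therefore stimulate with 10 nM E1050 (17β-estradiol 3,17-disulfate) and assume first peaks near 500 pA, giving losses near 100 pA. Recruitment will allow for screening ten to over a hundred apical cells per responder. As the amplitude is sparsely documented, pilot recordings will verify it, and conclusions will cover steroid-sensitive neurons only.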